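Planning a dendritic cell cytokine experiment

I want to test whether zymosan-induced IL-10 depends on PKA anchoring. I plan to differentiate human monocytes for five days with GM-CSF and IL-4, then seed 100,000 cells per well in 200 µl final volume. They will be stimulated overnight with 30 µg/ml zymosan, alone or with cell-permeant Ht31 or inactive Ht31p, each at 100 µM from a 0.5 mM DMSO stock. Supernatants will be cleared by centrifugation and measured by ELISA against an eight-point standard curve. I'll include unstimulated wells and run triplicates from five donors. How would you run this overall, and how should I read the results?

Lower IL-10 with Ht31 than with Ht31p would ordinarily suggest that PKA anchoring is needed. Dying cells also secrete less, though, so could the overnight treatment kill them? Here it very probably will, because of the solvent. Reaching 100 µM from a 0.5 mM stock takes 40 µl per 200 µl well, giving 20% DMSO, whereas these cells tolerate roughly 0.5% or less. Expect little or no IL-10 with either peptide, while zymosan alone responds normally.

Remake both stocks at 20 mM or more, if solubility allows, or use an aqueous formulation. Match DMSO in every well, including zymosan-only and unstimulated controls. Pretreat for about 30 minutes, try 10, 30 and 100 µM peptide, and measure viability at harvest. Average the triplicates and compare treatments within donors, with n = 5.

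After that change, a fall with Ht31 but not Ht31p, at equal viability, would support a role for anchoring. As written, the experiment would measure DMSO toxicity and tell you nothing about PKA.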